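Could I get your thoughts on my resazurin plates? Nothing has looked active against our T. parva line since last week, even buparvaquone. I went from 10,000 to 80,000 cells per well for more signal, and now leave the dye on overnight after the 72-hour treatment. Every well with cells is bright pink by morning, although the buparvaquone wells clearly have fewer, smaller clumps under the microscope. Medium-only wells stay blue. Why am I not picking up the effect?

You've almost certainly saturated the assay. With eight times the cells and an overnight incubation, even the survivors in the buparvaquone wells can turn all the blue resazurin pink, so every well reaches the same ceiling. The smaller clumps suggest the drug is still working, and the blue blanks argue against contaminated medium or dye. At 80,000 cells, your untreated wells probably also stop growing before 72 hours, narrowing the difference further.

Go back to 10,000 cells per well and read about 2 to 4 hours after adding dye, while the controls are still purple. To settle the conditions, run one plate with 2,500, 5,000, 10,000, 20,000 and 40,000 cells, each with DMSO or 1 µM buparvaquone. At 72 hours, add resazurin to about 44 µM and read at 1, 2, 4 and 6 hours. Choose a combination where the signal still rises in proportion to cells and time, with Z′ above 0.5.

If you need more signal, use fluorescence at about 560 nm excitation and 590 nm emission and adjust the gain. Breaking up clumps before seeding will also tighten replicates. Should separation remain poor, check it against trypan blue counts with fresh buparvaquone.

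Repeat everything tested since the change, because those plates could be hiding real actives.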